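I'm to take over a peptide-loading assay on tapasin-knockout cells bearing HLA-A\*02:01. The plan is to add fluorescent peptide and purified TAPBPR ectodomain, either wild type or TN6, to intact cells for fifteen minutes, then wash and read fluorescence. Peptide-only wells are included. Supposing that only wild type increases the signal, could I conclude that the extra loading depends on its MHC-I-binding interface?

Spontaneous loading is the first worry, but the peptide-only wells measure that.

What catches my eye is a disabled protein standing in for an absent one, since leftover function can matter at high doses. Bacterial T7 promoters leak even under saturating repressor, especially with plentiful polymerase. And overexpressed full-length TN6 rescues surface HLA in these very cells, probably by chaperoning nascent molecules, which is why rescue assays for editing need a surface-reaching anchor.

That route requires TAPBPR inside the compartments where HLA assembles. Mine will be added briefly from outside, where its targets are already folded, and TN6 loses binding to those. Its matching the peptide-only wells would also show directly that it contributes no detectable loading.

So I could attribute the extra loading to that interface. I'll keep TN6 as the negative control and run the assay unchanged.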